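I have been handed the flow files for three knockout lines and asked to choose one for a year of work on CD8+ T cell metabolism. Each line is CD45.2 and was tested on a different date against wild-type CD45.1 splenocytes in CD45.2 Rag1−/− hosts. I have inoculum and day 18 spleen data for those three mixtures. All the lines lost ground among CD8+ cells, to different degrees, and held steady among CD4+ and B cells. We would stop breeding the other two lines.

Before ranking these defects, I need to know whether any exists. Wild-type CD45.2 CD8+ cells can trail CD45.1 cells two- to tenfold in such hosts, with no shift in CD4+ or B cells. All three genes could therefore be irrelevant, and my ranking could reflect variation in that background. Tight replicates would not tell me otherwise.

Could I subtract a standard value? No, the range is too wide, the cause is unknown and the evidence comes from a single laboratory. I need our own baseline, so this is my plan.

1. I will repeat the transfers, including wild-type CD45.2 littermates of each line against CD45.1 cells in every run. Competitor cells, hosts, sex, dose and harvest day will match the knockout groups. The scatter among our controls will guide group sizes.
2. I will gate each lineage separately in the inoculum and the spleen. For each recipient, I will compute L = log2(harvest ratio/input ratio), with both ratios expressed as CD45.2/CD45.1.
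3. I will subtract mean control L from mean knockout L and obtain a confidence interval, treating experiment as a block. This assumes that background and gene effects multiply. If both means were −2, an apparent fourfold defect would amount to no estimated gene effect. A knockout at −1 against that baseline would actually have a twofold advantage.
4. I will rank the lines on these differences, allowing for their uncertainty and for the possibility that none qualifies.
5. I will check that the best candidate's deficit follows genotype when the markers are swapped. Putting same-marker knockout and wild-type cells into separate hosts would be quicker, but could miss a defect that appears only under competition.
6. I will collect absolute counts and measure division and death, since a ratio can move without any net growth.

Today I will tell the group that the existing CD8+ results cannot separate genotype from congenic background, and ask that we keep all three colonies.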